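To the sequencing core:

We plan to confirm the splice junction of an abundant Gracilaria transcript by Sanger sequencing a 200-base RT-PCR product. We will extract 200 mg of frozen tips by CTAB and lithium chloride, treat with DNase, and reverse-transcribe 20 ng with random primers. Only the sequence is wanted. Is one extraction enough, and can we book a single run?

Genomic carryover is the usual concern, but your DNase step covers it.

You are putting a delicate molecule through a long cleanup, which can lose much of it for little gain. With agar-producing reds, CTAB typically recovers a quarter or less of what quick guanidine lysis and a column would, often in poorer condition, probably owing to the handling and precipitation.

For that to change an answer, the assay must depend on plentiful or full-length RNA. Yours needs 20 ng, and even a poor CTAB prep should give a few hundred. Partial breakage will leave many copies of so short a target, and won't alter their sequence.

One extraction is enough. Follow your usual protocol, clean up the PCR product, and send it with both primers for a single run.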